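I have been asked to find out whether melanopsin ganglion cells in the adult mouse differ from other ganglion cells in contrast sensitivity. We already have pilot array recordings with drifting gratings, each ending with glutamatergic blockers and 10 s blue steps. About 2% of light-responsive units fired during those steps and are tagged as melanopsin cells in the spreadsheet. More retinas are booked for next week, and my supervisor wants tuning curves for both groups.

My curves depend on those tags, and 2% is well below the anatomical 5% or so. Blockade probably picked out M1 cells, leaving weaker types, which need synaptic drive, in my comparison group. I could end up describing M1 tuning as typical of the whole class.

Next week I need another classifier before the drugs go in. I'll interleave ten 10 s steps each of melanopsin-high and melanopsin-low light, with 80 s dark gaps. Both must saturate rods and match for both cone opsins. A unit qualifies if the high spectrum raises firing in the last 5 s or following 10 s (p < 0.0025), without a similar rise in the first 0.5 s.

Passing either this or blockade earns a putative tag. The two catch nearly separate sets, so demanding both would leave almost nothing. I'll also plot the sets separately, since spectral positives aren't proven intrinsically photosensitive.

Not every lab finds the same, and perhaps a third of tags could be false. I'll run melanopsin knockouts and see whether my conclusion survives stricter thresholds.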